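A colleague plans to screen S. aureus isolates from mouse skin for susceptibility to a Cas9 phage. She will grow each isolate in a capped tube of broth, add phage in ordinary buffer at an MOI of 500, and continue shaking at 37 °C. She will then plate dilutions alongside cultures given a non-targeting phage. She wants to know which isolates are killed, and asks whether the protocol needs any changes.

Colony counts in this assay fall when bacteria take up the phage DNA, express Cas9 and its guide, and cut their own chromosome. On the surface of mouse skin, phage sprayed in buffer produces no detectable fall, possibly because drying stalls expression, so there it should be swabbed on in hydrogel. These isolates come from skin, but they meet the phage in broth and remain submerged throughout treatment. Gel has nothing to correct here, and her control is the right one. She should run the screen as written.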